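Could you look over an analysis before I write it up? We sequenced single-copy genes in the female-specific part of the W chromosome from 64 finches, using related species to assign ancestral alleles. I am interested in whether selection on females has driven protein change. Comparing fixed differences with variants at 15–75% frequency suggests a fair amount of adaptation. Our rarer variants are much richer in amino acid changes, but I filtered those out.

Recalculate with every unfixed variant at or above 15% derived frequency. Your excess of rare protein changes, together with a positive estimate, suggests that sweeps are pulling weakly deleterious mutations to fixation on this non-recombining chromosome. The evidence sits above 75%, so your filter probably exaggerates adaptation.

Use a = kA − kS × PA/(PS + 1), where kA and kS are non-synonymous and synonymous fixations, and PA and PS are the corresponding polymorphisms. Present both windows. The narrower one suits data dominated by competing beneficial lineages, and either can badly undercount when background selection dominates.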